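A step meant to tidy a sample can take a particular part of the analyte with it. I've been reading two examples. Worm extracts made without detergent lose membranes, and their attached proteins, in even a gentle clearing spin. If a mutant sends more of a protein into that pellet, the protein looks scarce although its total hasn't fallen. Uncleared extract reveals the difference.

In solvent extraction of bacterial surfactants, the wrong acidity produces a layer between water and solvent. Product leaves the water but much never reaches the solvent, probably because proteins in that layer hold it. In each case the apparent shortage lies in something nobody assays.

Now for my own job.

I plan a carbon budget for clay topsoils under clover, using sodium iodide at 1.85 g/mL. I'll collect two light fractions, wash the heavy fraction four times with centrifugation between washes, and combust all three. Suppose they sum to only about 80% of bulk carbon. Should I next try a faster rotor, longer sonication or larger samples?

All three options keep a stream that goes to waste unmeasured, and any analyte following it will look as though it never existed. My supernatants match the worm pellet and the trapped layer. I'd be reporting too little carbon on the clay. The match is imperfect, though, since some of my loss is dissolved and no rotor will bring it down.

The thing to change is the washing. It mobilises organic matter from the sodium-rich pellet, probably as falling salt concentration and rising pH disperse it. Just three washes take something like a tenth of total carbon. I'll check that the iodide contributes no C or N, then rerun with aspiration alone, keeping any transfer water and drying at about 50 °C. I'll weigh and grind the salty solid and use that full mass to calculate the pool. If washing explains the deficit, recovery should reach about 90% or better.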